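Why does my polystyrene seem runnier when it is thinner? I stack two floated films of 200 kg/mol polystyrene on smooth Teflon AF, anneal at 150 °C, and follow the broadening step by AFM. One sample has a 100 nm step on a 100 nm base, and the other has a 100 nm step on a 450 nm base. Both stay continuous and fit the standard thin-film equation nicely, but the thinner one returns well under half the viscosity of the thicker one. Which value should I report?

**Best answer:** Report neither yet, because both films are probably sliding on the coating. Slow levelling suppresses slip relative to dewetting, but above roughly 100 kg/mol the slip length b on this surface still plateaus near 300–350 nm. Its scale is monomer size times monomers between entanglements: b* = aNe/n = 0.3 nm × 517/0.45 ≈ 345 nm, where n counts adsorbed chains per chain cross-section. Keep those constants together, since n was fitted with that Ne. Tens of nanometres would suit only short chains.

A no-slip fit divides the true viscosity by F ≈ 1 + 3b/h₀, where h₀ is the base plus half the step. With b ≈ 330 nm, your samples have F near 7.6 and 3, which would explain the discrepancy.

Nice fits cannot distinguish sliding from lower viscosity, so anneal identical films on bare silicon alongside yours. Fit those with b = 0 to get v, the surface tension divided by viscosity. Then fix v and the thicknesses, and fit only b on Teflon AF using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Both thicknesses should give the same b.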